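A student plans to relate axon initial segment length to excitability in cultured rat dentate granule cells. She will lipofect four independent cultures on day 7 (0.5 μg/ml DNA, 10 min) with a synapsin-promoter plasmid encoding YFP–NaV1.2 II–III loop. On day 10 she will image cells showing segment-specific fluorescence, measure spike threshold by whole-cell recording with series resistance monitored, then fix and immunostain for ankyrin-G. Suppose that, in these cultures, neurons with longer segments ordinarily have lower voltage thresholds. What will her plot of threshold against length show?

The II–III loop of NaV1.2 contains the motif that binds ankyrin-G, which is why the YFP fusion collects at the axon initial segment. It has no pore and carries no current, so it reports the extent of the scaffold without adding sodium conductance.

Because native channels use the same motif, the fragment could in principle compete with them and raise threshold. To erase the relationship with length, however, it would have to displace a substantial share of channels, and do so very unevenly between cells or preferentially in long segments. That is unlikely here. A brief, low-dose transfection with a synapsin promoter favours moderate expression. The segment is already assembling by day 7, and its anchored channels turn over slowly, limiting replacement within three days. She is also choosing cells with segment-specific fluorescence, which tends to exclude heavy expressers whose excess protein fills the neuron. Any small loss of channels shared by the labelled cells would shift their thresholds slightly while preserving the trend.

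Monitoring series resistance limits recording error, and the ankyrin-G stain gives her a second measure of length in the same cells. The ordinary relationship should therefore carry through to her recordings.

Her plot will slope downward, with the usual scatter between cells and cultures: neurons with longer initial segments will fire at more negative voltage thresholds.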